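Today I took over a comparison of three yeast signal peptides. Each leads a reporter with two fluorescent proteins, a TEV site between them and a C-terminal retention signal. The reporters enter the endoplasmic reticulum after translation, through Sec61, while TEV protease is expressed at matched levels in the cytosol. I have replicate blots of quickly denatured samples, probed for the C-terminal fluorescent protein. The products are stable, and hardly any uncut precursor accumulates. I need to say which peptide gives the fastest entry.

A hasty verdict that these blots undercount import would be wrong, and it would cost me a week of needless microscopy. That worry belongs to peroxisomes, where folded cargo can bring binding partners along. There, a protease probably enters with the reporter and cuts it after arrival, so the ranking has to come from fluorophore location and compartment volumes.

My reporters go through Sec61, which passes an unfolded chain. A folded protease cannot stay bound through that channel, and TEV has no signal peptide of its own. Once a reporter reaches the lumen, it is out of reach. Uncut protein therefore represents the molecules that got in first.

I will do ordinary densitometry. Using exposures in the linear range, I will subtract background and calculate uncut/(uncut + TEV-cleaved) for each lane. The band that has lost only its signal peptide counts as uncut. I will compare the peptides at one protease level where both bands are measurable, average the replicates, and report the peptide with the highest fraction as the fastest.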